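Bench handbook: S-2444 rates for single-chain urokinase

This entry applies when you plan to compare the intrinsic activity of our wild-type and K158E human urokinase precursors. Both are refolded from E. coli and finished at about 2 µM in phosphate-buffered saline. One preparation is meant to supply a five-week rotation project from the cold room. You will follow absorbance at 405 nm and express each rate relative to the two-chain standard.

1. Add benzamidine to 10 mM as soon as purification ends. Without inhibitor, wild type becomes about tenfold more active during a month at 4 °C, as two-chain molecules cleave and activate the precursor.

2. Give K158E the same treatment. Although it resists plasmin, its measured activity also rises, by around a tenth of the wild type's absolute gain. Urokinase may cut the mutated site, but day-to-day assay variation or a trace of foreign protease could also be responsible. Small rises matter because very little active enzyme can dominate the signal of a nearly inactive precursor.

3. Run the portion you need through a size-exclusion column just before use. Benzamidine binds reversibly and separates from the protein. Any that carries over will lower your rates.

4. Assay immediately, because the protein is now uninhibited. Use 100 nM protein and 50 µM S-2444 at pH 7.4 and 37 °C.

5. Make several independent runs, subtracting the blank and normalising to the two-chain standard each time. This puts different days on a common scale and shows you the scatter.

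6. Check your storage, since the amount of protection this routine provides has not been established. Assay the same batch fresh and at five weeks, at equal concentration and free of inhibitor. A rise larger than the scatter between runs means that storage is inflating the measurement.

7. Record the result as an upper limit. The two chains of activated urokinase remain joined by a disulfide, so it has essentially the precursor's mass and stays with it on the column. Even a fresh preparation's signal could come from such a trace. In your report, write "intrinsic activity is no greater than" before the value for each protein.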